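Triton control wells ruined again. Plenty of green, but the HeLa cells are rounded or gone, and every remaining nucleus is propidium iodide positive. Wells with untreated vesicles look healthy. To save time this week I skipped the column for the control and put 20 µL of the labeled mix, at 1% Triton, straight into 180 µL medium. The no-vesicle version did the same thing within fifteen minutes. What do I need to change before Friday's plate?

Put the column back in. Your wells got 0.1% Triton, a standard permeabilizing concentration, and the no-vesicle result confirms that detergent killed the cells.

Lyse as before, run treated and untreated samples through matching size exclusion columns, and collect the same early fractions. Avoid desalting columns, since Triton micelles pass through with the vesicles. Run the untreated sample first if sharing a column.

Before Friday, put Triton alone through the column and test that eluate on spare cells with propidium iodide for your full incubation time. If they still die, lyse with 0.1% Triton or remove the remainder with Bio-Beads SM-2, treating both samples alike.

Dilution alone is a fallback, but you'd need about 0.001% final and equally diluted intact vesicles. Disregard the green in the ruined wells. If healthy cells still show puncta with this control, compare particle counts in both eluates, since surviving vesicles or labeled aggregates may elute early even after 1% Triton.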